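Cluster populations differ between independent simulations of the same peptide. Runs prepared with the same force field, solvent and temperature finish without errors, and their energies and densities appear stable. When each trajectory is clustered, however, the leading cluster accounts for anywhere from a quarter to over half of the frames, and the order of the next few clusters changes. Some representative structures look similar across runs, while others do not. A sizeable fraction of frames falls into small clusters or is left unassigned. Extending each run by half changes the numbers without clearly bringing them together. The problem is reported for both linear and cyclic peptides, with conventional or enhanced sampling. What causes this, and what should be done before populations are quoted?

The likeliest cause is incomplete conformational sampling, with the clustering procedure adding its own variation. Energy and density settle long before backbone populations do, and clusters defined separately in each run are not necessarily the same states.

First, pool equal numbers of equilibrated frames from every run, cluster once, and count each run's share of each cluster. Backbone RMSD with a cutoff near 1 Å for small cycles, or 2 Å for linear peptides, is a reasonable start. Then plot cluster membership against time.

- If runs visit different states or switch only a few times, sampling is inadequate. Add independent runs from diverse conformers, or use replica exchange or metadynamics. Extending by half reduces the error by only about 18%, even with good mixing.
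- If pooling removes the disagreement, or modest cutoff changes reorder the clusters, the state definitions are responsible. Exclude floppy termini, or cluster on sines and cosines of backbone dihedrals.
- If runs retain different cis/trans amide states, they are trapped in separate isomers. Bias the omega torsions explicitly, or report each isomer separately.
- If enhanced sampling was used, check the weighting. Biased frames need reweighting, and replica exchange needs repeated round trips and analysis at the target temperature.

Many small clusters can simply mean that the peptide is disordered. In that case, turn content and hydrogen bond occupancy are better descriptors.

Before quoting populations, aim for three to five runs from different starting structures, dozens of transitions between major states, and agreement within about five to ten percentage points. For small head-to-tail rings, also cross-check with a hotter replica ladder or another sampler, since repeats of one protocol face the same torsional barriers and can agree while sharing a trap. Report means with uncertainties across runs, the clustering settings and the unassigned fraction. If agreement remains out of reach, give the range and call it unconverged.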